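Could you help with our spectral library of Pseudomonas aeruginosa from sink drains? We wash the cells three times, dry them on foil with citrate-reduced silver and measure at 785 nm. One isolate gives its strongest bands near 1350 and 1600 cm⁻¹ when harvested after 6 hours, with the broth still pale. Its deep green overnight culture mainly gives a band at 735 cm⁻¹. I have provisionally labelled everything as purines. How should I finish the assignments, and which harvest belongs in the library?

A dried spot appears to report what the bacteria contained at harvest, because drying releases their contents onto the silver. Washing only clears the medium. Pyocyanin can thus dominate pale, late exponential cultures and fade from the spectrum while the broth turns green. I suspect it explains your earlier bands, with adenine-related material behind 735 cm⁻¹.

First, run pyocyanin, adenine, guanine and uracil on your colloid and compare complete patterns, including pyocyanin's band near 1560 cm⁻¹.

Next, inoculate at optical density 0.15 and sample around 3, 6 and 24 hours. Bring each sample to 0.3, checking by plating, since crowding can change which compounds reach the silver. Wash the cells from 1 mL three times, add 80 µL of colloid and dry 10 µL drops for 90–180 minutes. Average across each ring.

Include colloid, medium, filtered last wash and supernatant from an undried mixture. Pigment appearing only with dried cells supports release, although that mechanism remains an inference.

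Finally, collect triplicates on three days and adopt a harvest that repeats well. Check every isolate, as some give nucleobases instead.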